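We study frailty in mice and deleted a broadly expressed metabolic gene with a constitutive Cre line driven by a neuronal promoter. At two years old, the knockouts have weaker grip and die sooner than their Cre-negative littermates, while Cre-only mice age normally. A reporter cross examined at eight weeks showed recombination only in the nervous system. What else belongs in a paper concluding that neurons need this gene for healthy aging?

**Best answer:** Add a map of the deletion in old mice. Promoter specificity can shift with age: in worms, "neuronal" *rab-3* transgenes can switch on in the adult intestine. That does not establish drift in your line, but neither young reporters nor Cre-negative littermates can exclude it. Examine the reporter and the target allele in neurons, gut, liver and muscle at middle and old age. If another tissue recombines, delete the gene there separately and compare frailty. Until then, attribute the phenotype to cells that have expressed Cre, with neurons as one candidate.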